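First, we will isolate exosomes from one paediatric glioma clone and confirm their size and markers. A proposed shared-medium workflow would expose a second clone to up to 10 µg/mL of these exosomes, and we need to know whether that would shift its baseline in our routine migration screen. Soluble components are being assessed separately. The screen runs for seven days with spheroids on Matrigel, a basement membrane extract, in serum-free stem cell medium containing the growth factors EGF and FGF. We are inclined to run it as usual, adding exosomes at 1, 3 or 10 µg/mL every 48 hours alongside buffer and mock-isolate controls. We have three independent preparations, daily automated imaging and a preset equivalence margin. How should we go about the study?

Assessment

EGF and FGF already stimulate pathways that drive glioma migration, and Matrigel supplies adhesive ligands and some growth factors of its own. An exosome signal using those pathways could therefore add little on top. That would matter if the aim were to discover whether these exosomes can influence migration at all. Here, however, the decision is whether they shift the baseline of this particular screen. If its medium swamps their effect, it will also do so in routine use, so an unchanged baseline would be the right answer. Removing the growth factors would test conditions the workflow will never use.

Could the exposure be too weak or brief? The top dose matches the highest expected concentration, and replenishment every 48 hours offsets uptake and decay over the week. Three independent, characterised preparations make it unlikely that one damaged isolate would produce false reassurance, while the lower doses allow for a response that peaks below the maximum.

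An apparent shift might instead come from the vehicle or from material picked up during isolation, but the buffer and mock-isolate arms would show that, and soluble components have their own assessment. Extra proliferation could also enlarge the covered area over seven days and resemble migration. Yet that would still be a real change in the screen's readout, which is what matters for the workflow, and daily images will show when it emerges.

Noise could make a real shift statistically nonsignificant, but the preset equivalence margin protects against misreading that. With preparations as the independent replicates, noisy data give a wide confidence interval that fails to fit inside the margin. An interval wholly inside supports an unchanged baseline, one wholly outside shows a meaningful shift, and one crossing the boundary is inconclusive.

Run the study as you propose, in the usual medium with EGF and FGF, with the three doses and both controls. I am confident that this design fits the decision you need to make.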